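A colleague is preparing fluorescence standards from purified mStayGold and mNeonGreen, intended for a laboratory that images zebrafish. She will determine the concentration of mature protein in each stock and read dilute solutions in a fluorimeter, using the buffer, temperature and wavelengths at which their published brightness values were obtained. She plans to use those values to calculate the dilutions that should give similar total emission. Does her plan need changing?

Her calculation is appropriate. Published brightness becomes a poor guide when it is used to set laser power for a living embryo. As membrane labels made from codon-optimised mRNA in day-old zebrafish, mStayGold only about equals mNeonGreen, while StayGold-E138D and mBaoJin are dimmer. Someone who expects a gain there and lowers the power loses signal, which is why brightness should be measured in embryos against a co-injected red marker. Whether those differences come from the molecules' behaviour in tissue or from the amount of protein made is unknown.

Neither possibility touches this job. Her samples contain purified protein at a known concentration, under the conditions that the published figures describe. There is no tissue, no translation and no injection volume for a red reference to correct.

In dilute solution, emission scales with concentration multiplied by molecular brightness, which is extinction coefficient times quantum yield. She should dilute the stocks so that this product is equal, subtract a buffer blank, and read the standards as planned.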